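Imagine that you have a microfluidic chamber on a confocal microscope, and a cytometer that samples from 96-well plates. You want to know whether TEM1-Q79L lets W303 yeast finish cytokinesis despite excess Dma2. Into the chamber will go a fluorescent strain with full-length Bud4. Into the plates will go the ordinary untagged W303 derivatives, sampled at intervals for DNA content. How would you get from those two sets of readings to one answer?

Put the strain from the chamber into the plates too, beside wild-type and DMA2-only controls with the same confirmed BUD4 allele.

Here is why. Ordinary W303 makes a truncated Bud4. With that truncation, TEM1-Q79L fully restores division by cytometry in cells overexpressing DMA2. With the gene repaired, it does not. Yet most repaired cells clear their septins and constrict their rings, and both kinds proliferate. Your chamber would show you convincing constriction, your plates would show you convincing division, and you would announce a complete rescue that the cells in the chamber never achieved. Better optics and faster sampling cannot correct a difference in genotype.

So grow your three matched strains in raffinose and arrest them in G1. Add 1% galactose, wait 30 minutes, and release them into raffinose plus galactose at 30 °C. Collect time points into your wells and watch for the 1C peak to come back.

Keep four separate scores, for septin clearance, constriction, division and growth. When the repaired strain recovers the other three without a normal return to 1C, call it a partial rescue.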